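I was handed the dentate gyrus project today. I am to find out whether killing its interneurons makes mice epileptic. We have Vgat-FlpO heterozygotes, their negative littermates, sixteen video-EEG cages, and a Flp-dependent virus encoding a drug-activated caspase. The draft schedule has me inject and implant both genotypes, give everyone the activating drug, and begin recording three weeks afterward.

What would these carriers do if I never killed any cells? They might seize anyway after surgery, and negative littermates cannot tell me. That susceptibility is poorly characterized, so I must measure it here.

I will give the cages to identically operated carriers, randomized to activator or vehicle. They get two weeks to recover, at least a week of baseline EEG, and uninterrupted recording through four weeks after dosing. I will compare the groups' mean changes in seizure frequency weekly. If the baseline contains seizures, my strongest possible claim becomes "worsened epilepsy."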